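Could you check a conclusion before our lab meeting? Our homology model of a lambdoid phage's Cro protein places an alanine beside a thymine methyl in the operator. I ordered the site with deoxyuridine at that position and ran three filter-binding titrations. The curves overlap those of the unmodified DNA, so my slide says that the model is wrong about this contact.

That slide could reject a real contact, because Cro might offset the missing methyl by distorting the DNA. How often this happens is unknown. To check, put C:G and 5-methyl-C:G at that position, titrate both in replicate, and calculate RT ln[Kd(C)/Kd(5-methyl-C)]. Then compare DNase I cleavage of end-labeled thymine, uracil and methylcytosine duplexes, first alone and then with saturating Cro. Differences confined to the bound lanes reveal an altered complex. Rescue by methylcytosine with normal cleavage supports methyl recognition. Until then, the slide should say that the contact is unresolved.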